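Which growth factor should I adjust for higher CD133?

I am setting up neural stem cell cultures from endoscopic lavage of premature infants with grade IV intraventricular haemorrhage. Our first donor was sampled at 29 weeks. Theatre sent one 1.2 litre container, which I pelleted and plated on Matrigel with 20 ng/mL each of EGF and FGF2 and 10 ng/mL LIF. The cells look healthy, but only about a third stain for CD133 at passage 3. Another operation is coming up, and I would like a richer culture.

The single 1.2 litre container is what stands out. That volume must be mostly irrigation solution, so the original cerebrospinal fluid was either mixed into it or discarded. Your growth factor concentrations are fine, and the thing to change is the collection.

Ask the surgeon to attach a 50 mL syringe to the outflow channel and aspirate very gently before running any Ringer's solution. Have it capped and marked "first draw". Pellet it alone at 370 × g for 10 minutes and plate as before, however bloody it looks.

That small sample typically grows into a culture around 60% CD133-positive, while irrigation fluid gives something nearer a quarter. Stem cell medium does not even this out by passage 3, and I would not count on extra passages to rescue your present culture. Magnetic CD133 sorting is the way to enrich it.

Donors differ considerably, and experience with these cultures is still sparse, so one low value proves little. Next time, plate the washings separately and stain both cultures at the same passage.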